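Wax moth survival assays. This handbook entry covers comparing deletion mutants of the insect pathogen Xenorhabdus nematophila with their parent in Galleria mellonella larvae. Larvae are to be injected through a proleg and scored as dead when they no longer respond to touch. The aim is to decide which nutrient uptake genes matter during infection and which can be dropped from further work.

Each survival curve comes from one strain at one inoculum, so agreement between curves applies to that inoculum. In injected fruit flies, a Providencia alcalifaciens mutant can look normal at a fully lethal dose yet kill later and less often just below it. Whether larvae show the same pattern needs checking.

1. Dilute the parent until a few injected larvae survive. Doses from flies cannot be assumed to transfer.
2. Compare each mutant with the parent there and at the fully lethal dose. Do so even if another mutant stands out at the higher dose, since that validates no other negative.
3. Inject on the same day and plate each suspension, because unequal live counts can resemble a defect.
4. Include buffer-injected larvae to measure injury, score at regular intervals, and use log-rank tests to compare the time courses.
5. Repeat low-dose differences at matched counts, and complement those that persist to establish the gene's role.
6. Drop a gene from follow-up only when both doses show overlap, recording no difference detected over that range.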